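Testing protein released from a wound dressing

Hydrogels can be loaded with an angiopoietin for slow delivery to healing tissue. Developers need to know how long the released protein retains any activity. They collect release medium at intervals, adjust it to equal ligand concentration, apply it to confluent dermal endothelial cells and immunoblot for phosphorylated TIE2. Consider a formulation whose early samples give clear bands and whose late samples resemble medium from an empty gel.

The natural first response is to load more lysate and, failing that, declare the late samples inactive. Extra loading, however, raises baseline and response together. If the aged protein has become a weak agonist, perhaps through loss of larger oligomers, it may stimulate only a minor junctional share of TIE2 that barely shifts the cellular average.

Measure that share directly. Incubate confluent coverslips for an hour with several doses of released protein, using empty-gel medium, fresh angiopoietin-1 and angiopoietin-2 as controls. After fixation, stain for TIE2 and its phosphorylated Tyr992 site, and collect unsaturated images under one set of conditions. Mark a few hundred random cell-cell borders per sample without consulting the phospho stain. Subtract background, then calculate phosphorylated over total receptor within each border.

Activity persists if this ratio repeatedly exceeds the empty-gel value in at least three separate experiments. No universal cutoff exists, so judge detectability from control variability. Experience outside TIE2-overexpressing umbilical vein cells is thin, so verify that soluble TIE2 blocks the response in dermal cells.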